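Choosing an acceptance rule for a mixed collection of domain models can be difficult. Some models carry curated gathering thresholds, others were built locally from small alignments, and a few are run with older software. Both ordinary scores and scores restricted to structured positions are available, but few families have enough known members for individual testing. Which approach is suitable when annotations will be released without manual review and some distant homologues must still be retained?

I'd use a tiered rule, keeping curated gathering thresholds where they apply and calibrating pooled cutoffs for everything else. Pooling families within each program gets around having too few members to test each family.

- For curated models, apply gathering thresholds to ordinary bit scores, using the software generation they were set for. They don't transfer to scores restricted to structured positions.

- For locally built models, start with a per-domain independent E-value of 1e-5 at a fixed database size and about 60 to 70% model coverage, then adjust against a benchmark.

- For older software, calibrate separately, because alignment modes and score statistics differ. On structured-position E-values, reported false hits tend to look more significant under HMMER3 than under HMMER2 glocal, so HMMER3 may need a cutoff roughly 100 to 1,000 times stricter to pass the same fraction of them. That fraction isn't the error rate among accepted annotations, so set the final cutoffs on your own benchmark.

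Build the benchmark from CATH or SCOP, holding out whole superfamilies and excluding ambiguous relationships, such as different superfamilies sharing a fold. Choose cutoffs for a stated target, such as 1% false annotations among those accepted, allowing for true hits possibly being rarer in your real data. Shuffled sequences alone make the error rate look too low.

To retain distant homologues, admit borderline hits when their structured-position score passes its own cutoff, calibrated for that program, and core coverage is good. Check the error rate of these rescued hits separately, and resolve overlaps by calibrated confidence.

If benchmarking isn't feasible, release the gathering-threshold and strong hits as annotations, and label the rest as candidates. Include the model version and acceptance rule with every call.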